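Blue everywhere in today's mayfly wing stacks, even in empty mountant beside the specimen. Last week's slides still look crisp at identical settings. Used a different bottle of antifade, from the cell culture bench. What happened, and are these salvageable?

The borrowed antifade almost certainly contains DAPI or Hoechst, which would explain blue in empty mountant. The slides are probably salvageable.

1. Check the label, then image a drop alone beside your usual mountant. If it glows without a listed dye, it is contaminated or degraded.
2. Soak the coverslips off in PBS without prising them.
3. Wash the wings in several changes of PBS over a few hours, or overnight.
4. Remount in dye-free medium and compare with last week's slides.

Bound dye can persist in nuclei and cuticle, so use fresh wings if you're measuring blue as resilin. Background subtraction won't rescue today's blue channel, though the red channels should still be usable.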